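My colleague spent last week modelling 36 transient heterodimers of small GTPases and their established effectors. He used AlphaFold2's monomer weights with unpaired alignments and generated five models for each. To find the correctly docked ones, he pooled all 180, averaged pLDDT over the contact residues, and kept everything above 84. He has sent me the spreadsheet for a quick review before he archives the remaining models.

I would hold off archiving. His filter is good at finding very accurate models, but it can lose moderately accurate ones among the failures, and it offers little over pTM. Interface energy generally separates these groups better, probably because misdocked chains often hardly meet.

He should put all 180 through FastRelax to relieve clashes, with backbone and side-chain coordinate constraints, no ramping, input side chains, -ex1, -ex2, hydrogen optimisation and His/Asn/Gln flips. He should then reorder the spreadsheet by InterfaceAnalyzer's REF15 cross-interface binding energy, provisionally accepting about −16 Rosetta units or lower. His existing column becomes supporting evidence. Passing both tests is best, but a model with good energy and ordinary confidence belongs back on the list.

Since other groups' experience is mixed, I have asked him to verify the advantage and refit the threshold on solved GTPase complexes. That should include checking that energy beats interface area among models whose chains touch. He should also avoid claiming that the lowest energy identifies the best of any one pair's five models.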